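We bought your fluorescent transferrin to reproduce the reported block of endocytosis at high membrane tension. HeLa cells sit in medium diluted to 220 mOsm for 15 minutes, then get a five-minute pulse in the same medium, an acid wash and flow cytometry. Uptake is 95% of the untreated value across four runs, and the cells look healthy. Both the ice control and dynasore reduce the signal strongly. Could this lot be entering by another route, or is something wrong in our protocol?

The likeliest explanation is that tension is not high when you add the transferrin. A drop to 220 mOsm is mild, and HeLa cells can largely adapt within 15 minutes. Another entry route is unlikely, as your ice and dynasore controls fit normal dynamin-dependent uptake.

Drop the preincubation and add the transferrin with the hypotonic medium. Serum-starve for 30 minutes in isotonic medium, then pulse for two to three minutes at 37°C with 10 to 25 µg/mL. Chill immediately and acid wash as before.

The shock may also be too weak, since cells can buffer moderate dilution with little rise in tension, and actin helps clathrin pits close against moderate tension. How much cells buffer is uncertain and varies, so check yours. Compare 300, 220, 150 and 100 mOsm, each with and without the 15 minute wait. Inhibition only without the wait indicates adaptation, while inhibition only at lower osmolarity means you needed a stronger shock. Keep transferrin concentration constant, include a viability dye, and add equally diluted medium restored to 300 mOsm with mannitol to control for lost salts.

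If uptake still holds, confirm swelling under the microscope and, since swelling alone doesn't prove that tension rose, check with Flipper-TR or tether force if you can. Then try 50 to 100 nM latrunculin A with and without the shock, which should make pits more sensitive to tension. To check the lot directly, add a 100-fold excess of unlabelled holo-transferrin, which should bring the signal close to your ice control.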